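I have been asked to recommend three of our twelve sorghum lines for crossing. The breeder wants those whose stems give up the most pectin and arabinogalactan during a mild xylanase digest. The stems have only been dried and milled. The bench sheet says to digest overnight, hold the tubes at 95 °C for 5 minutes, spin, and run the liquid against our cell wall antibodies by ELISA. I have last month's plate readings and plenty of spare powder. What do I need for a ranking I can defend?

Each reading comes from glycan that left the wall, stayed dissolved and stuck to a well. Un-pretreated grass sheds pectic arabinogalactans even into plain buffer, and brief heating can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because attached proteins precipitate. Last month's readings might therefore rank the lines by what survived the hot block. Identically heated controls would hide that, and I have no correction factor. Spinning before heating probably won't help, since those proteins are in the liquid.

I'll repeat the digests this way.

1. I'll include enzyme-only blanks, replicate no-enzyme controls for each line, and an extra control set to heat.
2. I'll stop everything else on ice for 5 minutes and spin at 4,000 × g for 15 minutes at 4 °C.
3. I'll pass the cold supernatants through low-binding 0.2 µm filters and snap-freeze single-use aliquots for storage at −80 °C, lyophilizing any that need concentrating.
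4. I'll measure total sugar in a spare aliquot and thaw the others on ice just before coating.
5. Because the breeder cares about release, I'll coat at a common dilution. For composition, I would dry 300 ng of glucose equivalents per well.
6. I'll accept heat for an antibody group only if heated and unheated controls agree within replicate variation. Evidence for the loss is limited, and buffer or added albumin may affect its size.

The xylanase could resume work as the plates dry. Just before coating, I'll prepare clarified control containing a little soluble xylan, with and without enzyme. If enzyme lowers the signal, I'll read xylan from heated aliquots, keeping unheated ones for pectins and arabinogalactans. I'll also confirm hydrolysis by reducing-sugar assay, because short fragments don't stick to plates.

Then I can choose the parents from the unheated readings.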